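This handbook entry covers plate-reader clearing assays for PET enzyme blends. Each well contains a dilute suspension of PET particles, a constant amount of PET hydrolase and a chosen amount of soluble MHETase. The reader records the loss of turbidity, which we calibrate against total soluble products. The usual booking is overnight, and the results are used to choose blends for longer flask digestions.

1. Include zero MHETase and molar ratios from 1:6 to 1:1, because even small additions can slow PET breakdown.
2. Read sealed plates every 12 hours for at least 48. Relief from MHET inhibition arrives late, so overnight readings can miss an eventual intermediate optimum.
3. Divide calibrated conversion by the simultaneous zero-dose value. A result below one signals net interference, even with purer TPA.
4. Choose at the flask's harvest time, because rankings can reverse.
5. Recheck with a flask dose series, since experience differs across laboratories.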